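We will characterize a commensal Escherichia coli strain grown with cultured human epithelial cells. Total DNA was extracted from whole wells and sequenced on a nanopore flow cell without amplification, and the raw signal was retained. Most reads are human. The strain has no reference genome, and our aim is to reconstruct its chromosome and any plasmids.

Assembly input will be restricted to non-host reads carrying Dam 6-methyladenine (6mA). Failure to align is insufficient, because leftover human repeats can tangle contigs and form false plasmids. Mammals lack Dam, and its mark can be called without a bacterial reference.

We will basecall with a 6mA model, preserve the MM and ML tags, and align to a complete human genome, including mitochondria. Dam sites will be located in each read's own sequence. Probabilities above 0.8 will count as methylated and those below 0.2 as unmethylated.

Initially, a non-host read will pass with at least three called sites, half or more methylated. These thresholds are unvalidated, so we will plot the methylated fractions and adjust the cutoff until it sits below the methylated peak and excludes nearly all human reads. Depth will be selected bases divided by expected genome size, and any subsampling will follow selection.

Because supporting evidence is limited, we will also assemble all non-host reads and a size-matched random subset for comparison. We will confirm that the dam gene is present and that each plasmid is methylated and matches no human repeat.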